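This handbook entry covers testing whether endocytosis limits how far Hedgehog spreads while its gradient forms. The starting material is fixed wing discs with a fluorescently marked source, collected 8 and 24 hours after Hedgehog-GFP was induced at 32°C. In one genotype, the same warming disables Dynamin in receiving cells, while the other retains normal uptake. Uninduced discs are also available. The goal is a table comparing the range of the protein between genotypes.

1. **Capture the whole epithelial depth and lumen, with slices about 0.5 µm apart.** Every range estimate depends on this. Basal imaging is tempting because constitutively expressed Hedgehog piles up there under a block. Protein induced with the block lacks that buildup and forms apically biased puncta, so basal slices would give a range based on a small, possibly unrepresentative subset.
2. **Review XZ projections.** The apical bias is qualitative and needs confirming locally. Continuous basal labelling should prompt a check for expression leaking before the shift.
3. **Set thresholds on uninduced discs.** Begin with a 0.03 µm³ minimum volume, because false particles distort the distant tail.
4. **Measure each particle's shortest distance to the source in three dimensions.** Divide binned counts by the disc's total before averaging, so that particle-rich discs do not dominate.
5. **Tabulate each disc's median, 90th percentile and fraction within 8 µm.** Blocking may lengthen the tail by a few micrometres while barely moving the median. Evidence for this is thin, so judge it against your own variation between discs.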